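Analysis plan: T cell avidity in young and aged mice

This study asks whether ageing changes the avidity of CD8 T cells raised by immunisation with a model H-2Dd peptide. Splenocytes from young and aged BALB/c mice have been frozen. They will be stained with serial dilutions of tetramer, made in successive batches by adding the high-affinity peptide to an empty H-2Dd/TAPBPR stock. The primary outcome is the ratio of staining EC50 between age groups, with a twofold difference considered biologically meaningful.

A staining EC50 reflects how completely the tetramer is loaded as well as the avidity of the cells. Peptide displaces TAPBPR slowly from H-2Dd even when its affinity is high. One hour leaves bound chaperone that washing cannot clear, raising EC50 by a factor of about 2.5. Unevenly loaded batches could therefore imitate or obscure the age effect we seek. Because that factor derives from a single peptide, we will verify loading directly and apply no numerical correction.

Every batch will be incubated overnight at 4 °C with peptide at ten times the molar amount of MHC monomer. Warmer or more concentrated reactions will not be accepted as substitutes. Free streptavidin sites will then be blocked for one hour at room temperature with a tenfold molar excess of biotin. Cognate and control reagents will be washed separately on 100 kDa spin filters with approximately 1,000 volumes of PBS.

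Batch acceptance will require loss of the 45–50 kDa TAPBPR band on SDS-PAGE, judged against a no-peptide lane. Heavy chain, β2-microglobulin, streptavidin and any fluorescent protein should still be present. For failed batches, we will extend loading, verify peptide binding, wash again and repeat the gel. Only accepted material may be pooled, and storage at 4 °C will not exceed three weeks.

Each batch will also be titrated on a cognate reference line with refolded and irrelevant-peptide tetramers, since a saturating stain cannot establish full loading. An EC50 two to three times the refolded value will not itself trigger rejection, as this can occur after complete exchange.

Both age groups will be represented equally within each batch. We will fit a titration curve for each mouse, model log EC50 with terms for age and batch, and report the back-transformed age ratio with its 95% confidence interval.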